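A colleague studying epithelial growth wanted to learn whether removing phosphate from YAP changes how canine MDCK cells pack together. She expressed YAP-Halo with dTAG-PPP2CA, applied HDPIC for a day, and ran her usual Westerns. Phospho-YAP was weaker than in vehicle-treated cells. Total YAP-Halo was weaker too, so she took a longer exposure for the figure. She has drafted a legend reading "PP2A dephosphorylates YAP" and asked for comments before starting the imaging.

The legend is not yet supported, and the weak total band is the most informative observation. A chloroalkane such as HDPIC can make a Halo fusion less abundant while the remainder stays phosphorylated. Any change in cell packing might then reflect a shortage of YAP.

She should return to unsaturated exposures and measure all of the YAP-Halo signal relative to a loading control, then phospho-signal relative to YAP-Halo. She also needs a dose series in three lines, expressing comparable amounts of functional PPP2CA, catalytically dead H118Q, or unfused dTAG. Her claim stands if HDPIC reduces the phosphorylated fraction only with functional enzyme. A decline in total protein shared by all three points to the compound itself.

Should she find depletion alone, I would retain the phosphatase and make YAP-bromoTAG, beginning with two hours of BDPIC at 100 nM. For TFEB, this non-covalent connection supports fast dephosphorylation by an enzyme that appears ineffective through Halo. Success with YAP is not assured, so the replacement must pass the same comparison before imaging begins.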